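Dear Student,

A hasty reader would take a receptor-binding probe's count of tumour T cells as the total. Yet after vaccination against a self antigen, the probe can find fewer cells than a functional test does, probably because these impaired cells have receptors too sparse or weak to hold it.

Similarly, in mice with fluorescently tagged synuclein, some protein deposits lack the customary phosphate marker. Nobody knows why, but they often lie in dying cells, so requiring the marker undercounts death. Both methods overlook cells in poor condition. Now consider your project.

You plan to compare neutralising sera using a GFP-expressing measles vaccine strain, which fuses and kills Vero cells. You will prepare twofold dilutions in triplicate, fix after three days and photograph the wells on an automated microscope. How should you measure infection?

The tempting label must be maintained by the very cells being destroyed, and such labels tend to fail where damage is greatest. GFP would be your probe or phosphate marker, and old syncytia, the fused masses, your overlooked cells. Unprotected wells could read too low, understating neutralisation.

I only suspect this for measles. In L929 cells with mouse hepatitis virus, however, some dying syncytia lose GFP by about 24 hours while still attached, and pass as uninfected.

So establish your own GFP peak and fix no later. Stain with DAPI and identify syncytia purely as clustered nuclei, choosing cutoffs that find almost none in equally dense uninfected wells. Overlay GFP to learn how many are dark, and report syncytia alongside green area and cell number.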